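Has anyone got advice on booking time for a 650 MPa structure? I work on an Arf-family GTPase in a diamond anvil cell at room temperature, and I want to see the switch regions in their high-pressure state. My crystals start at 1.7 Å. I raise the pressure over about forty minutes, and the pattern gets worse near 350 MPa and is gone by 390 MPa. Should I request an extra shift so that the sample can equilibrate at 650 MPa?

Request the extra time, but spend it at about 260 MPa, before the crystal gets into trouble.

You may be crossing a conformational transition. The likely picture is that fast compression leaves neighboring molecules in different states, whereas switching in concert takes a long time. Once long-range order has gone, you cannot assume that sitting at 650 MPa will restore it. An early pause can roughly double the pressure a crystal tolerates.

First, make sure your crystals are stable in the pressure medium. That may mean enriching the mother liquor with PEG 400.

Next, locate the threshold by following resolution and cell volume in a crystal you can sacrifice. Your existing images may suffice. Don't borrow a value from solution work, because crystal contacts shift the equilibrium.

Load a fresh crystal and take it to around two-thirds of that threshold, which is how I got 260 MPa. Go lower if the volume has already stopped falling linearly. Leave it there for 12–16 hours, and don't give up on it if the spots look weaker.

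In the morning, read the pressure again and head for 650 MPa. I would try 50 MPa every 5–10 minutes, although that rate has not been validated. Start collecting when both pressure and cell dimensions are constant. If diffraction dies anyway, repeat on another crystal with a longer pause or a different holding pressure.

To verify the transition, plot cell volume against pressure and look for a break, which can even be upward. Compare B-factors and Cα positions on either side, and solve an ambient structure in the same medium so that you don't attribute PEG effects to pressure.

Experience with this is narrow. The shortest useful hold is unknown, as is whether a very slow ramp could replace it. It probably won't help if your protein unfolds or the new conformer cannot pack.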